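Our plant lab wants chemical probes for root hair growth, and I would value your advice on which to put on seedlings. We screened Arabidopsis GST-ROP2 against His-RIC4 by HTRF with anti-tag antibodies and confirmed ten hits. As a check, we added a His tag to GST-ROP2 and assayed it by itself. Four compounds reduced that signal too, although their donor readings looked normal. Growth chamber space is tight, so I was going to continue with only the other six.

Your check protein still has ROP2 in it. A compound that really binds ROP2 could therefore reduce its signal without RIC4, perhaps by changing how GST-linked molecules associate, though this mechanism has not been established. Dropping the four could cost you useful probes.

Before allocating chamber space, obtain His-GST with no plant protein attached. Adjust dual-tagged ROP2 to give the screening signal, and use His-GST at that concentration with the same antibodies and buffer. Titrate all ten compounds against both controls and the original pair.

Eliminate those that suppress His-GST at roughly their screening potency. Retain those that suppress dual-tagged ROP2 but leave His-GST untouched, as well as those affecting neither control. Test both groups for binding to GST-free ROP2 by thermophoresis or SPR.

That measurement matters because there is little evidence on how often this pattern predicts binding, and unfolding or aggregation can mimic it. Afterwards, confirm loss of the native complex by co-immunoprecipitation, corrected for bait recovery, and test ROP2 activity in your seedlings.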